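A biochemist naturally assumes that growth factor recovered from receptor-coated beads was bound to the receptor. FGF1, however, can stick to streptavidin-agarose itself, for unknown reasons. Both pools are released together, so defective receptors look more normal than they are.

A microbiologist likewise trusts agarose merely to keep cells on a filter. Applied before fluorescent labelling, it raises the background until faint cells disappear, possibly by retaining dye. In each case, material meant only to hold the sample contributes to the result.

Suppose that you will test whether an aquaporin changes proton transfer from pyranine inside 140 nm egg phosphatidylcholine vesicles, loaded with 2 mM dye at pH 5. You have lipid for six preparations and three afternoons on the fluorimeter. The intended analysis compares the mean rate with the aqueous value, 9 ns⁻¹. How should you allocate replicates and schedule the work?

This analysis gives the container no role, although a large surface can accumulate solutes through many modest attractions.

| Role | Bead assay | Cell staining | Vesicles |
|---|---|---|---|
| Support | Resin | Agarose | Inner leaflet |
| Solute | FGF1 | Dye | Pyranine |
| Possible mistake | Mutant binds well | Cells are inactive | Protein slows transfer |

Pure POPC vesicles lower trapped pyranine's rate to about 5 ns⁻¹, probably through membrane interaction. Egg lipid is similar enough to warrant checking. If it behaves alike, six protein replicates would only make a false conclusion more precise. Since the support here probably changes the probe's behaviour, you need a matched rate instead of a background to subtract.

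Make three independent pairs, with and without aquaporin, and measure one pair each afternoon alongside free dye. Gel-filter just before each session, because outside dye disguises slow transfer. Float the fits from 5 ns⁻¹, check for leakage if vesicles give 9, and analyse the differences within pairs. Keep the conclusion to trapped dye, and schedule a lipid-tethered probe if you also want to know about the surface.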